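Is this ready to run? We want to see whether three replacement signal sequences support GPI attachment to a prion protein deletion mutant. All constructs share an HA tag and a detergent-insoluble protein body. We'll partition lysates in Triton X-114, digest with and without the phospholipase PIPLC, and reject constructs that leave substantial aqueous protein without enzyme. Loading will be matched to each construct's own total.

**Best answer:** Unequal expression is the obvious criticism, but comparing each construct with its own total handles it.

I'd look instead at judging a self-associating protein by whether one small part makes contact with something outside. Neighbours in an assembly can block that contact, making the part seem absent. Some antibody fragments bind isolated HIV envelope subunits but leave closed assemblies untouched, probably because adjoining subunits cover the site.

In your screen, the detergent needs contact with the anchor. Aggregating prion mutants leave a substantial minority in the aqueous phase, probably because they bury it, so your rule could reject a perfectly good signal sequence.

Add a denaturation step before the first separation. Combine 120 µL each of lysate and 6 M guanidine, and wait 45 minutes at room temperature. Add 150 µL of 2% Triton X-114 and 1,000 µL of 0.1%, warm to 37°C, and spin unchilled. Digesting that mixture directly risks false negatives, probably because the roughly 0.5 M guanidine remaining still inhibits PIPLC.

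Take off the aqueous phase thoroughly and add 550 µL of 0.1% detergent to the roughly 50 µL left, bringing guanidine near 0.04 M. Incubate with or without 8 U PIPLC for 2.5 hours, separate again, and keep constructs that show enzyme-dependent loss from detergent.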